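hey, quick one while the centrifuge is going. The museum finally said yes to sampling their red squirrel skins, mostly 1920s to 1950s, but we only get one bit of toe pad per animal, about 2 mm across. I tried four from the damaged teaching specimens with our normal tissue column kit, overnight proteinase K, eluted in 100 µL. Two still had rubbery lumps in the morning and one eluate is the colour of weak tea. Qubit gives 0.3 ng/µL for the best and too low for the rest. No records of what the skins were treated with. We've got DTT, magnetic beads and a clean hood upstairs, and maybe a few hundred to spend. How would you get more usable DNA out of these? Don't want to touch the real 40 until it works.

I'd wash the pads, digest them completely with DTT, and switch to a cleanup that keeps short fragments. The lumps mean DNA is still trapped, and standard columns lose much of what is released, since it's often under 100 bp.

In the clean hood, with a blank per batch, rinse each pad in 70% ethanol, then soak in TE for a few hours with two or three changes to rehydrate it and leach out preservatives. Treat skins and washes as potentially containing arsenic or mercury, and remember that a clean hood may not protect you. Mince finely and digest in 180 µL lysis buffer, 20 µL proteinase K (20 mg/mL) and 10 µL fresh 1 M DTT, mixing overnight at 56 °C. If lumps remain, crush them, add another 20 µL of enzyme and allow up to another day.

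Spend the money on MinElute columns. Bind with 5 to 10 volumes of PB, loading in stages, wash twice with PE, and elute twice in 20 µL warm EB into low-bind tubes. Your beads are the cheaper alternative if they're SPRI type, but use about 2 to 3 volumes plus isopropanol to retain short pieces. Split some teaching specimen lysates to compare the two.

Judge by amplification of an 80 to 120 bp target, nuclear if that's what you need, since extracts too low for Qubit often work. Run them neat and at 1:10 with 0.5 mg/mL BSA, including your existing four. The tea colour suggests inhibitors, so if the dilution works better, clean that extract again. If both fail, spike with good DNA away from the clean hood. If the spike amplifies, you're short of template, and I'd move to a Dabney-style ancient DNA extraction.

Once it works, start with four of the real pads, using half of each if halves sufficed in the trial, and freeze any undigested residue for a second extraction.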